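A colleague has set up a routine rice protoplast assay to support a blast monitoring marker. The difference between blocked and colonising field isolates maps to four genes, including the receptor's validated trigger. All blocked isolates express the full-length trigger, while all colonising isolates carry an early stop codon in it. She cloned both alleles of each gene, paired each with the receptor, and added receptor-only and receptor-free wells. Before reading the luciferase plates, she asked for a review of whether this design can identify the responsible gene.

The design is suitable. Pairwise screens fail when colonising isolates keep an intact, expressed trigger and escape through a suppressor. Mapping then finds the suppressor, and the first screen needs receptor, trigger and candidate together to reveal rescue. In her panel, the validated trigger lies within the interval and its stop codon accounts for every colonising isolate. Loss of recognition already explains the difference, so she can proceed as planned.

1. She should verify the clones against the isolate sequences, so that each allele represents the intended group. Signal peptides should be absent if recognition occurs inside the cell.

2. She should confirm from her records that reporter and total DNA were equal across wells, with a neutral construct replacing omitted components. Unequal loading can resemble a change in survival.

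3. She should read the receptor-only wells as her baseline. If they are much dimmer than wells with only reporter and neutral DNA, she should repeat with less receptor. Rice cells are the right choice because they supply the host's signalling partners.

4. She should check that receptor plus full-length trigger lowers the signal, showing that the preparation can respond.

5. She should divide each pair's signal by the baseline from the same preparation, and repeat with independent preparations. Any construct that also dims its receptor-free well may be toxic or may affect the reporter.

6. She should compare alleles. Receptor-dependent death with the blocked isolates' allele, and none with the truncated allele, indicates ordinary recognition. A binding assay would be no substitute, because unrecognised variants can still bind.

7. She should check the finished marker against the panel's infection scores and treat any new variant as untested.

If the plates show that pattern, she can report the trigger as the responsible gene in this host background and base the marker on its stop codon.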